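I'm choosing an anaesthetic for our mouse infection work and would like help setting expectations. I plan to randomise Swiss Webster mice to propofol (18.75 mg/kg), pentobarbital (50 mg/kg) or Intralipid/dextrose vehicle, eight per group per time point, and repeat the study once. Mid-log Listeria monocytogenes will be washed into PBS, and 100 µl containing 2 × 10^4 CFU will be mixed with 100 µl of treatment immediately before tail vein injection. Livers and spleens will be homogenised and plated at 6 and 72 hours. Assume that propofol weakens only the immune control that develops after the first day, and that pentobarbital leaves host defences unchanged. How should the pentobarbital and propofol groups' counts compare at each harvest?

Because the bacteria meet each drug before they reach the mouse, it is worth asking whether the groups receive the same viable dose. Pentobarbital sodium is alkaline, and commercial solutions often contain propylene glycol and ethanol. For a 25 g mouse, however, you need only 1.25 mg, giving about 6 mg/ml in the final mixture. From a typical 50 mg/ml stock, that leaves roughly 5% propylene glycol and 1% ethanol, with PBS moderating the pH. Listeria tolerates mild alkalinity and these solvent levels well, so substantial killing during brief contact is unlikely. Propofol emulsion can support bacterial growth, but that takes hours. Mixing each dose just before injection deals with both concerns, and plating a spare mixture would confirm it.

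Pentobarbital also produces much longer anaesthesia than this propofol bolus, so cooling and reduced circulation could alter early bacterial distribution. The liver and spleen capture most circulating Listeria very quickly, though, and I would expect little effect by six hours in warmed animals. Do inject slowly and monitor breathing, since 50 mg/kg intravenously leaves a fairly narrow safety margin.

On your assumptions, the propofol and pentobarbital groups should have similar liver and spleen counts at 6 hours, both close to vehicle. That harvest reflects delivery, capture and early killing, before the propofol defect matters. At 72 hours, counts will probably have risen in all groups, but they should be higher with propofol in both organs, while pentobarbital stays near vehicle. Your assumptions give the direction of that gap but not its size. Some propofol mice may reach humane endpoints before the harvest, and omitting them would understate it. Of the two drugs, pentobarbital is the better choice for leaving the course of infection undisturbed.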